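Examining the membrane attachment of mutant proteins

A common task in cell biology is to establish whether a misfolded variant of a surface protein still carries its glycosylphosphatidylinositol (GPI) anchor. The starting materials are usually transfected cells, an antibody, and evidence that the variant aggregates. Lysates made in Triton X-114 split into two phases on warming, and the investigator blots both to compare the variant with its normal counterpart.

Partitioning reports only lipid that the detergent can reach. Aggregates appear to shield their anchors, so a sizeable minority of an anchored protein may remain aqueous. The order of operations is therefore decisive: denature, separate, and then digest.

The whole lysate is first held in 3 M guanidine hydrochloride for 45 minutes at room temperature. It is diluted with Triton X-114 buffer to about 0.5 M guanidine, warmed to 37°C, and centrifuged. Digestion at this concentration risks a false negative, presumably through enzyme inhibition. The aqueous phase is therefore discarded and the detergent phase diluted twelvefold in 0.1% Triton X-114, which leaves about 0.04 M guanidine in a manageable volume.

Paired samples are incubated for 2.5 hours at room temperature with or without 8 U phosphatidylinositol-specific phospholipase C, then separated again. Enzyme-dependent depletion of the detergent phase indicates an anchor.

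The result is qualitative, and the enzyme's exact guanidine tolerance is uncertain. An endogenous anchored protein should shift on the same blot. If it does not, another wash or fresh enzyme is needed.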